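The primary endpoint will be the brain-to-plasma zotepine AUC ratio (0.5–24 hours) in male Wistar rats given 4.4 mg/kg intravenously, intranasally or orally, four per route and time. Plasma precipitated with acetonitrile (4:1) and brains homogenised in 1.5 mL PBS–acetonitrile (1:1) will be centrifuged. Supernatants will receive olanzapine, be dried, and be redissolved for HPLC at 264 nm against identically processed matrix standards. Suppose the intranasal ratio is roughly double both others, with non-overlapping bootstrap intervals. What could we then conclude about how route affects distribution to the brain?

An intravenous zotepine molecule reaches the brain through blood, as does an oral one that survives the liver. First-pass loss lowers both exposures and largely cancels in the ratio. A nasal molecule can also enter blood, or travel along olfactory and trigeminal pathways.

Much happens before the first sample at 30 minutes. The intravenous plasma peak is missed while the lipophilic drug lingers in brain, but this tends to raise the intravenous ratio and is unlikely to create a nasal advantage.

After collection, the molecule meets acetonitrile and either dissolves or stays with protein and lipid debris. Olanzapine arrives too late to track that loss, but identically processed matrix standards undergo it too. Any remaining brain-versus-plasma bias would multiply all three ratios similarly. To explain the result, recovery would have to differ about twofold by route, which is implausible for the same molecule in the same tissues.

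The supported conclusion is that intranasal dosing gives roughly twice the brain exposure per unit of plasma exposure over 0.5–24 hours. This is consistent with a direct nose-to-brain contribution, although it does not identify the pathway or establish higher absolute or unbound brain exposure.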